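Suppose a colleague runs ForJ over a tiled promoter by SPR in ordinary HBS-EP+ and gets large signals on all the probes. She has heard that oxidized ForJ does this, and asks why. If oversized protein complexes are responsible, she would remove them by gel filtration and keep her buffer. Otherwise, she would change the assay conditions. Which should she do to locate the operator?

The cause is unsettled, so her plan should not depend on it. Oxidation turns ForJ dimers into a species of double the mass, probably through each monomer's lone cysteine. Those multimers might inflate the signal, but the oxidized protein might instead grip DNA more tightly regardless of sequence. Gel filtration would be a bet on the first explanation.

What is known from bench experience is that ForJ shows its specific sites only with reductant. She should put fresh 1 mM DTT in her running and dilution buffers, repeat the screen, and map the operator from that run.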